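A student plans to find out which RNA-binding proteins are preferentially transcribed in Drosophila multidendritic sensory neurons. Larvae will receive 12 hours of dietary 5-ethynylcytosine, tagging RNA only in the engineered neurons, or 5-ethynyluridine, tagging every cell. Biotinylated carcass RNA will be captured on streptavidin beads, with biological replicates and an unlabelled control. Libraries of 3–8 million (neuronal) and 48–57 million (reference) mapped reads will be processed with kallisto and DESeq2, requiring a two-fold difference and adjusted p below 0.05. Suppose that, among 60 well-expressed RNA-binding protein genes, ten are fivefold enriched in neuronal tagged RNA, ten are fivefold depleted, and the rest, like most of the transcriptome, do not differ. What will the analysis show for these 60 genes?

My first concern is the roughly tenfold gap in depth, which might make genes look depleted in neurons simply because fewer reads were collected. However, DESeq2 estimates a size factor for each library, and its assumption that most genes do not differ holds here. The gap therefore changes precision without systematically shifting the ratios. It could skew a list of rare transcripts, where neuronal counts approach zero, but these genes are well expressed.

I can check the scale with a rough example. A gene at 50 counts per million gives about 250 reads in a library of five million. Fivefold depletion leaves 50, with counting noise near 14%, while fivefold enrichment gives 1,250. Both are far beyond the twofold cutoff. Counts would have to fall to a handful before depleted genes were routinely missed, and an unchanged gene would rarely stray twofold with significance.

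I expect the analysis to recover essentially the true pattern: about ten enriched genes with log2 fold changes near +2.3, about ten depleted genes near −2.3, and about forty not called. The depleted estimates will be somewhat noisier, but the unequal depth should not change the result.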